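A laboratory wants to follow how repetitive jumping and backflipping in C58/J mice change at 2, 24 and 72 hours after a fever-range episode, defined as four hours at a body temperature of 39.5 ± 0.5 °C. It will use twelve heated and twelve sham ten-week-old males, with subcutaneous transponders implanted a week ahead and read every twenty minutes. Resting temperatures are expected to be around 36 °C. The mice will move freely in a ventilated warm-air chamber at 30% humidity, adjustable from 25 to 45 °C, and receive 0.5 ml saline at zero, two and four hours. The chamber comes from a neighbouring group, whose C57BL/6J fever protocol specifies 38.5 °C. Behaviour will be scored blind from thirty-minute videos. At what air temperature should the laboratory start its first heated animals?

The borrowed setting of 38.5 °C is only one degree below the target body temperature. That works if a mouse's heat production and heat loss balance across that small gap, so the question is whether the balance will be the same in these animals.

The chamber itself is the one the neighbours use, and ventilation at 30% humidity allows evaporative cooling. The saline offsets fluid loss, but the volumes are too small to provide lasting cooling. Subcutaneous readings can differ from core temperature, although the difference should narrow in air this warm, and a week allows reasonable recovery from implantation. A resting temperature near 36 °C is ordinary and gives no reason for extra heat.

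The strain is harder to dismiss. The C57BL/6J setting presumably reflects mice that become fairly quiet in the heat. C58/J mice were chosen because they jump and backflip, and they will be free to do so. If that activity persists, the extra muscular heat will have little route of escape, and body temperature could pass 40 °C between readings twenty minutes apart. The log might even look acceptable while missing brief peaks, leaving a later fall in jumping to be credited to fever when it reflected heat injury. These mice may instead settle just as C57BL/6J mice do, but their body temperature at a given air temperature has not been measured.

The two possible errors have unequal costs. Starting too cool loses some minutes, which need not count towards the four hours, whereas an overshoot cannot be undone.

Those costs favour a first setting that is unlikely to be too hot, even if it proves too cool. The useful reference is therefore the range that mice ordinarily tolerate without heat stress. Thermoneutrality lies around 30 °C, so beginning a little above it allows the whole interval up to the borrowed setting to be explored from below. A start in the upper thirties would skip most of that interval without evidence.

This reasoning does not predict where the climb will end. That is an empirical matter, learned by warming the animals: C58/J mice need air at only about 33 to 34 °C to hold fever range, and pass 40 °C at the C57BL/6J setting. Muscular heat remains only a possible explanation, and the setting has not been widely confirmed, so individual temperature traces must verify it here.

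The laboratory should start at 33 °C, using two or three spare implanted C58/J males read every five minutes. Air temperature should rise by 0.5 °C only after a plateau below 39 °C and fall as any animal approaches 40 °C, with the four hours timed from entry into range. Any mouse reaching 40.5 °C or showing distress should be removed and cooled.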